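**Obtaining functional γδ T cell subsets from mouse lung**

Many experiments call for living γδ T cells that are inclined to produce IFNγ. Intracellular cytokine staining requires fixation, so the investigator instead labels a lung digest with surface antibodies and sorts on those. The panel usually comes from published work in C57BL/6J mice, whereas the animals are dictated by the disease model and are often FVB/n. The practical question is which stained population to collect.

In FVB/n, collect CD27⁺ γδ T cells without regard to NK1.1. The familiar association of NK1.1 with CD27⁺, IFNγ-biased cells holds in C57BL/6J but runs backward in FVB/n, where expression is greater on CD27⁻, IL-17-biased cells. These include the plentiful lung Vγ6⁺ cells, which are likely to dominate an NK1.1⁺ sort. Even as a secondary gate, NK1.1 removes rare cells without any proven return.

Combine several lungs, since each supplies only about 5,000 γδ T cells and most lack CD27. Identify living CD45⁺ CD3⁺ TCRδ⁺ singlets, and divide them at a CD27 boundary set by a fluorescence-minus-one control. Retain the negative fraction for comparison. The positive fraction should contain few CD3-bright, PD-1-high cells, which are probably Vγ6⁺.

CD27 indicates a bias and does not guarantee function. Moreover, the reversal has a narrow evidence base, and other strains require testing. Each laboratory should therefore plot its markers against CD27 and measure IFNγ and IL-17A in both fractions after three hours in PMA, ionomycin and brefeldin A.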